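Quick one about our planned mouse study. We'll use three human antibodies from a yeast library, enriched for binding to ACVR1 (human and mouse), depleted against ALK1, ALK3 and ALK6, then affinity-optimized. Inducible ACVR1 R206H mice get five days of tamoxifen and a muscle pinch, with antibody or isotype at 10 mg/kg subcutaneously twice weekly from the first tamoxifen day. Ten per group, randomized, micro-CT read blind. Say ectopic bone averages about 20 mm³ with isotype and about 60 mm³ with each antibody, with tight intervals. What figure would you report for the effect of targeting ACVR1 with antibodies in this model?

My first question is whether the extra bone could come from binding something other than ACVR1. Depletion came before affinity optimization, so some cross-reactivity could have returned, and it didn't cover every family member. But ALK1, ALK3 and ALK6 are the most relevant related BMP receptors, and the extracellular domains in this family differ considerably. To explain the result, all three antibodies would need an unintended activity that increases bone by about the same amount. That seems unlikely, particularly if their sequences are unrelated. A binding check on the final antibodies would be easy, but I wouldn't discount the figure on this ground.

I also wonder whether an increase makes sense for antibodies presumably meant to block the receptor. It does, because they were selected for binding, which doesn't guarantee inhibition. A bivalent antibody can bring two receptors together, and R206H ACVR1 is abnormally ready to signal from complexes that would be inactive with the wild-type receptor. An antibody could therefore block ligand and still activate the mutant. That would be a real consequence of targeting ACVR1, so there is nothing to correct away. The isotype group accounts for general IgG exposure, tamoxifen and injury, and three concordant antibodies argue against a quirk of one clone.

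I would report that anti-ACVR1 antibodies increased ectopic bone about threefold, from 20 to 60 mm³, which is an increase of about 40 mm³ or 200% over isotype. I'd give each antibody's ratio with its interval and describe the result as exacerbation of heterotopic ossification in R206H mice at this dose and schedule. The figure applies to these antibodies in their tested format, and a monovalent version would be the useful follow-up to find out whether receptor clustering is the cause.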